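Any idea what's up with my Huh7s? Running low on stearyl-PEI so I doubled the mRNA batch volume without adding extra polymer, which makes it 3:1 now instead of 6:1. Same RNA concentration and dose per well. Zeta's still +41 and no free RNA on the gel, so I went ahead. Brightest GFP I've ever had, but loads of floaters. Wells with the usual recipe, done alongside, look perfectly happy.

My best bet is that the 3:1 complexes are larger, or clump once they hit medium, and settle onto the cells. That delivers much more of the same nominal dose, giving both brighter GFP and more damage. Stearyl-bearing particles can need more polymer to stay dispersed than to bind all the RNA. Neither of your checks excludes this, since the gel only shows binding and even micron-sized aggregates can read +41.

The doubled volume could contribute too, because slower mixing tends to give larger particles. The other possibility is that the size is unchanged but the looser complexes release RNA more easily, and the cells are overloaded. Ordinary free polymer toxicity is unlikely, as you halved the polymer, and the happy 6:1 wells largely clear your cells and reagent stocks.

To tell these apart, make 3:1 and 6:1 at your usual volume and run DLS after your normal standing time and after 30 minutes in medium, with a medium-only blank. Look for specks on the cells after a couple of hours as well. Growth to many hundreds of nanometres at 3:1 supports aggregation. In that case, remake 3:1 at about pH 5.4 to protonate more amines, with buffer-only and polymer-only control wells. Smaller particles and healthier cells at the same dose implicate clumping, though pH can change more than size. If the small 3:1 batch in your usual buffer is gentle on cells, blame the scale-up and pool small batches in future. If sizes match but it still kills, suspect excess RNA delivery.

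On the same plate, try 3:1 at full, half and quarter dose, plus 4.5:1 and your usual 6:1. Mix this series quickly in low-salt buffer, such as 20 mM HEPES with 5% glucose, keep the standing time to about 15 minutes, and change the medium at 4 hours in a duplicate set. Count live GFP-positive cells per well and include the floaters in your viability stain, since bright survivors can flatter a bad condition.

The safest way to stretch the stock is to go back to 6:1 in smaller wells. A reduced dose at 3:1 may well give your usual expression with healthy cells, and half dose uses only a quarter of your normal polymer, but delivery by aggregates can vary between batches. Acidic mixing may also rescue 3:1, though expression could fall below your usual level.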